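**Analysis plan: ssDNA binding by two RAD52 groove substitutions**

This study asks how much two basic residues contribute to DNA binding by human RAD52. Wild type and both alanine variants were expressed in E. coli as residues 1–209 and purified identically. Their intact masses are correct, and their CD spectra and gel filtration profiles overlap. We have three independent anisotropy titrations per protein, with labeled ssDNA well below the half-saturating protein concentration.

We will compare the preparations directly. Separating ring forms first matters for full-length RAD52 and its partial C-terminal deletions, where differing shares of open and weaker-binding closed rings can mimic a binding defect. Evidence for such mixtures varies between labs, so any longer constructs added later should be checked by cation exchange and electron microscopy.

Our proteins are all the isolated N-terminal domain, which gives only closed rings, so their forms already match. We will fit each titration with the same binding model, inspect residuals and report variant-to-wild-type Kd ratios with confidence intervals.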